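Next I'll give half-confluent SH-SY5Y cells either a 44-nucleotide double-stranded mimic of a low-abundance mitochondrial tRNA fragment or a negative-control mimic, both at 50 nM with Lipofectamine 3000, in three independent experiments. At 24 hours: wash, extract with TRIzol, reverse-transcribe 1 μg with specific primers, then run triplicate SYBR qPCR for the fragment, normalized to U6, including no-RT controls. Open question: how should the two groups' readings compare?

The final signal has two sources, the scarce endogenous fragment and the synthetic strand of the same sequence. At 50 nM, each millilitre of medium contains about 3×10^13 duplexes, or very roughly 10^8 per cell. Most leave with the medium and wash, but retaining even 0.1% would give around 10^5 copies per cell.

Of the retained material, some reaches the cytosol, while much stays in endosomes or in complexes stuck to cells and plastic. Little need reach mitochondria. TRIzol pools all these compartments, so the reading can greatly overstate the functionally available amount. That limits its interpretation without changing the direction of the comparison.

Some short RNA is then lost during precipitation, and the complementary strand can reanneal and compete with the reverse-transcription primer. A 44-base-pair duplex is stable enough for this to reduce detection appreciably. However, even 1% detection of the amount estimated above would leave about a thousand copies per cell, so losses would have to be nearly complete to hide the increase over a scarce fragment.

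Lipid and double-stranded RNA could also stress the cells and shift production of their own fragment. Both groups receive that treatment, so much of the effect should be shared, and even a severalfold change would be small beside the synthetic input. A modest shift in U6 would be similarly minor.

The mimic group should therefore read far higher than the negative-control group, plausibly by hundreds to thousands of times or more, as a rough estimate. Its fragment Ct should be many cycles earlier, with U6 similar between groups. No-RT wells should be blank or very late, since the RNA mimic is not an effective PCR template. This would confirm that the mimic is present in the washed culture, without measuring how much is active inside cells.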